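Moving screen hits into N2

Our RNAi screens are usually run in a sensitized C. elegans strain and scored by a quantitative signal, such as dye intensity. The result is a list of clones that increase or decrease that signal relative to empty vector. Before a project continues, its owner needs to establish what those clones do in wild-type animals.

1. Plan for many weaker hits and a few opposite ones, some large. Sensitization changes the depth and tissue range of silencing, so simple rescaling is inadequate. The reversal rate is poorly known, so record yours.
2. Assay both strains together at one stage, because batch and age can mimic strain differences. For gut granule dyes, include pgp-2 and glo-3, which should lower both signals.
3. Compute log2(knockdown/own-strain empty vector) with two-sided intervals. Testing only the original direction discards reversals.
4. Graph the strains against each other with identity and zero lines, since correlation conceals exceptions.
5. Sort hits into retained, weakened, unresolved and reversed. To exclude noise, require intervals on opposite sides of zero and independent confirmation for the last class.
6. Examine reversed animals for arrest, small size and gut injury, which can alter the signal indirectly.
7. Feed the sensitized strain RNAi bacteria diluted with empty-vector bacteria. A switch to the wild-type direction favors depth. Without one, compare gut and neuronal knockdown. Neither cause can be assumed.
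8. Obtain mutant or tissue-specific rescue data before naming a reversed gene a positive or negative regulator, because RNAi has supported both answers.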